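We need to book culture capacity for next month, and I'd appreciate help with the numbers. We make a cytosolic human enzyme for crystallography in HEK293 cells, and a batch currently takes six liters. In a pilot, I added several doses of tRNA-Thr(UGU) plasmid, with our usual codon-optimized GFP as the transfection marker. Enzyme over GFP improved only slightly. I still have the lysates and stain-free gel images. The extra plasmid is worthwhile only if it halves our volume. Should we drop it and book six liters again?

Recalculate the pilot before you book, because your volume depends on enzyme yield and the ratio probably understates it. Supplying tRNA-Thr(UGU) to HEK293 cells also increases optimized GFP, however few matching codons it carries. Supposing GFP doubled, a ratio of 1.2 would conceal a 2.4-fold gain, enough to reverse your decision.

First, go back to the stain-free images and divide each enzyme band by total lane protein. Divide that by the equivalent figure without tRNA plasmid to get the gain, F. Work out GFP's gain separately in the same manner, so you can see how much the ratio removed.

Next, average F over independent transfections, repeating the pilot if necessary, as lane protein says nothing about how much DNA got in. Check uptake if you suspect the plasmid mixes transfect differently.

Finally, estimate the volume as six liters divided by F, provided total cell protein per liter and purification recovery hold steady. Keep the tRNA if F is reliably at least two, and confirm the purified yield in one production flask before reducing the booking.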